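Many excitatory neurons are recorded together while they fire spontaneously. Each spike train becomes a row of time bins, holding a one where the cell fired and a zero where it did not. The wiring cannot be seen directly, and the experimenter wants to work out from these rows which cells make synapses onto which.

Most people would rank pairs by lagged mutual information. Yet swapping the target's ones and zeros leaves that score unchanged, so anticorrelated, mostly unconnected pairs can rank highly too. Excitation should make D = P(target fires later | source fired) − P(target fires later) positive. Therefore, split the top scores by D's sign and retain positives, which can matter more than removing background.

Because D depends on lag, true synapses can appear negative. When delays vary and timing is precise, first locate cross-correlation peaks using roughly 1 ms bins and take signs there. This addition is untested, so simulate it.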